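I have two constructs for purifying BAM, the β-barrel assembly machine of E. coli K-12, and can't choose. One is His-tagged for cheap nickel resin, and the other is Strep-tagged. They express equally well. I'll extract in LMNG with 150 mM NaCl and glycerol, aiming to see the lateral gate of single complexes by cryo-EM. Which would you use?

Either way, you're putting a protein with an openable seam into micelles, where neighbours can meet at any angle. Unpaired edges tend to seek partners, and another copy may be the nearest one available.

BAM's mitochondrial relative, fungal SAM, forms inverted dimers through such edges, with the gates open. I can't say that BAM will, but if it does, you could overestimate gate opening or lose particles. Your tag should leave room to deal with that.

For SAM, the answer is 200 mM arginine from solubilization through affinity elution, with none needed during size exclusion. It raises the share of single complexes, probably by interfering with nonspecific binding. That procedure works on Strep-Tactin, whereas arginine can weaken nickel binding and the nickel version is untested.

I'd therefore take the Strep construct. Split a small batch of membranes, purify with and without arginine at pH 8.0, and elute with 2.5 mM desthiobiotin. Compare the final concentrated samples on blue-native PAGE, and check all five subunits by SDS-PAGE. Keep the arginine only if it reduces pairing while leaving the complex whole.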